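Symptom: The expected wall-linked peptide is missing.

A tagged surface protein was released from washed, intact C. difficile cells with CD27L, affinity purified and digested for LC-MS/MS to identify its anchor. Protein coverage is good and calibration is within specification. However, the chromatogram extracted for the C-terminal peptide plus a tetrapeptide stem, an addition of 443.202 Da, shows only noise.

The usual first move is to try shorter amidase products and accept a tripeptide match at +372.164 Da. That match can mislead. A tetrapeptide missing its initial L-Ala has exactly the same formula, and this preparation can yield stems beginning at D-Glu. CD27L is only a presumed amidase, and intact cells bring their own hydrolases.

End the peptide at the sorting-motif threonine and search additions of 372.164, 301.127, 358.149 and 673.292 Da alongside the untrimmed candidates. These represent the trimmed tetrapeptide, its alanine-free form, its Gly-ending form and a trimmed dimer.

Then inspect the +372.164 Da fragments. Loss of 129.043 Da, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts Ala last. A true untrimmed tripeptide should lose 71.037 and 200.080 Da instead. Require several agreeing ions that the protein's residues cannot explain. Until then, provisionally report D-Glu first, meso-diaminopimelate second and D-Ala last.

Support for this pattern is narrow, and the responsible enzyme is unknown. Digest purified, enzyme-free walls to test whether CD27L makes the cut.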